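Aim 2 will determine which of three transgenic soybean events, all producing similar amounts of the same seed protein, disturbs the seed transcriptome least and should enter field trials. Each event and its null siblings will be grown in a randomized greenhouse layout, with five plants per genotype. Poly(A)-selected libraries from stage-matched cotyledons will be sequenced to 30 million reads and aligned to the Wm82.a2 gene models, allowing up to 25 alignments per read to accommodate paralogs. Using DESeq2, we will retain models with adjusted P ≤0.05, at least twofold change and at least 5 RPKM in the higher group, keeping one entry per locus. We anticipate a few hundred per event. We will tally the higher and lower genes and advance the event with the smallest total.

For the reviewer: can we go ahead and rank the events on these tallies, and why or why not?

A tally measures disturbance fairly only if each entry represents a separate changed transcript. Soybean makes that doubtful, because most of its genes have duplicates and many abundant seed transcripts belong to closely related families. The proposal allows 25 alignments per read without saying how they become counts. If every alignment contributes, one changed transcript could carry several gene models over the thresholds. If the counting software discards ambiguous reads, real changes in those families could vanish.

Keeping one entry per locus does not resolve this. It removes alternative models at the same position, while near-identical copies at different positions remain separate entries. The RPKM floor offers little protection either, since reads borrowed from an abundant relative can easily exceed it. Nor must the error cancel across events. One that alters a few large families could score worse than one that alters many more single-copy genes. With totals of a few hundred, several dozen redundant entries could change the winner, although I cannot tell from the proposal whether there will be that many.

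There is also the question of whether every model represents a messenger RNA at all. Most cotyledon RNA is ribosomal, and poly(A) selection leaves a residue that varies between preparations. Ribosomal DNA is highly repeated, and automated annotation can mistake pieces of it for genes. Any such models in Wm82.a2 would collect that residue and rise or fall together. If an event and its siblings differed in rRNA content, the whole block could be abundant, significant and changed twofold, with every member at its own locus. That event would be penalized many times for one difference that might have arisen during extraction.

I would therefore not rank on these tallies yet. The applicants should compare the model sequences with soybean rRNAs, since functional labels may not reveal them, and set the matches aside before normalizing and rerunning DESeq2. Counting indistinguishable paralogs as one entry will deal with the remaining duplication. They should report each event's higher and lower tallies with and without the rDNA models, and rank on the totals without them.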